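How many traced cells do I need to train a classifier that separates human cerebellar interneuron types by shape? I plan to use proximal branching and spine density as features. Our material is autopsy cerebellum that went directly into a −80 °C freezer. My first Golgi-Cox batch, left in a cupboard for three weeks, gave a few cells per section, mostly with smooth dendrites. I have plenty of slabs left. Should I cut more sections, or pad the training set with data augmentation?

Restain on ice before doing either. Your tissue was never fixed, and after thawing it digests itself at cupboard temperature, probably before the stain gets inside. You may be seeing only about a quarter of the neurons that cold staining would reveal. Some interneurons really are smooth, but decay also removes spines, so your classifier could learn preservation quality instead of cell type. Extra sections and augmentation would only multiply that problem.

Prepare 1% each of mercuric chloride, potassium dichromate and potassium chromate, with the usual precautions for mercury and chromate, and chill the mixture. Stay away from silver nitrate versions, which mostly pick out vessels when cold. Let a slab soften just enough to cut it to 3 mm, then drop it straight in.

The essential step is to keep the sealed jar in a dark ice-water bath for the entire incubation. Arrange for someone to top up the ice at weekends, or settle for a 4 °C fridge. Swap in fresh, cold solution on days 1, 8, 15, 22 and 28, and take the tissue out on day 30. Stopping halfway gives you about as many cell bodies but fewer of the spines and branches your features need. Follow with three days in 30% sucrose, then cryosection.

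Check 100 µm sections from a spare piece, recording somata per field, spines per 100 µm and Sholl intersections. The last two tell you whether filling is complete. Keep stained vessels out of your training labels.

Expect the far ends of some dendrites to stay unfilled. That suits your proximal features, but examine a warmer test piece before adding total reach. Support for the cold protocol comes from few replicates, so verify the gain with pieces matched for donor, region and depth. Then plot a learning curve on the new tracings, holding out whole donors, to see how many cells you need.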